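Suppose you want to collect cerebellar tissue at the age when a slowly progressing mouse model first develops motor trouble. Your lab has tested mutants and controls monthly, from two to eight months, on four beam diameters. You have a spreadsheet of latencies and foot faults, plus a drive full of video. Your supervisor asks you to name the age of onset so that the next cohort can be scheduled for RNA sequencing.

You might pick the first month when latencies diverge. But think about what an unsteady mouse can do. It can drop onto its belly and haul itself along, sometimes with no loss of speed. You could end up collecting tissue well after the trouble began.

So go back to the video, blind to age and genotype, and give each trial one of three labels. Paws on top and belly up is walking. Dragging or clasping is crawling. Falling, jumping or being rescued is failing. For each mouse, month and diameter, divide walks by all attempts.

Now ask when walking success begins to separate the genotypes, allowing for repeated testing and multiple comparisons. Read latencies and faults alongside it, within each style. Keep every diameter in view, because the earliest sign may appear only on the middle beams or only on the thinnest. Before booking the sequencing, consider weight gain and weakness, and confirm that age with another gait task.

Reports are mixed, and some lines that crawl are slow too. Check yours by timing crawls against walks on one beam.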